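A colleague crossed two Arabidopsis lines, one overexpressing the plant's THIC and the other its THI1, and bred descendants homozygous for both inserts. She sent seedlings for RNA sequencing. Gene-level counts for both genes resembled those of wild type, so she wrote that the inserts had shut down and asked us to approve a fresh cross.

These counts cannot establish silencing, because they pool native and transgenic reads. Such plants can hold over ten times the normal free thiamin with ordinary totals, apparently because native expression falls, even for THI1, which has no riboswitch. Keep the plants. Recount reads unique to each construct's transcript, using wild type as the negative control, and check the still unproven repression with native-only untranslated reads. Then measure thiamin and each of its phosphates by LC–MS/MS. Suspect silencing if transgene transcripts are absent and the metabolites also match wild type.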